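# pBBR1MCS-2 can fail to establish in Psychrobacter despite its broad host range

When cloning or complementing genes in Psychrobacter, you might expect pBBR1MCS-2 to work as it does in many other Proteobacteria. In some strains it fails to establish, as does the ColE1-type vector pABW1, though the evidence for both failures is anecdotal. Results differ between labs, so check your own strain. Plain pBBR1MCS-2 works for complementation in Antarctic Psychrobacter sp. D2, and ColE1-type plasmids persist in at least one P. arcticus strain. Why results differ isn't established.

Adding a 1.8-kb replication region from the native Psychrobacter plasmid pP32BP2 gives usable shuttles: pPS-BR from pBBR1MCS-2, and pPS-NR from pABW1. Both replicate in strains DAB_AL12R and DAB_AL43BR, although their transfer efficiency isn't established. The likely reason the plain vector fails is that its replicon doesn't function in some hosts, but transfer, restriction and selection problems haven't been excluded.

If a vector already works in your strain, keep it. Otherwise, start with a native-replicon shuttle, which is workable but not proven better than the alternatives. If one is easy to obtain, get it now. If you would have to build it, test the plain vector first. For large inserts, start with a replicon from a large plasmid, as in pPS-BR, whose ability to carry roughly 13 kb is known from a single insert. An advantage over small-plasmid replicons isn't established. Confirm by restriction digest that your insert stays intact.

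Keep cultures under selection. Without it, roughly 40–80% of cells lose pPS-NR within about 30 generations, depending on the strain. Retention of pPS-BR isn't established, so don't assume it is more stable.

Before cloning, test the empty vectors in your actual recipient. Mate in pBBR1MCS-2 and, if you have it, pPS-BR in parallel, with no-donor and no-recipient controls. Allow about six days for triparental mating on LB at 22 °C: one to grow the recipient, two to mate and three to select. For a rifampin-resistant recipient, select with 20 µg/ml kanamycin and 50 µg/ml rifampin. A vector is working if the controls stay clear and you can recover it from colonies confirmed as Psychrobacter. Check retention by replica plating after unselected growth.

If the plain vector works, keep it. If only the shuttle works, clone into the shuttle. If both fail, confirm transfer into a permissive host, then examine selection and restriction before choosing another replicon.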